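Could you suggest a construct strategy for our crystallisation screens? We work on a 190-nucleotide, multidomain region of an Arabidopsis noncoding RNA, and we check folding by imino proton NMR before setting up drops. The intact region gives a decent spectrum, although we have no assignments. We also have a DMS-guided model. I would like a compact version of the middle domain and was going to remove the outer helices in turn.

Let NMR pick your ends, because the DMS model may miss a single nucleotide that holds the fold together. Take 10, 20, 30 nucleotides and onward off both sides, comparing imino spectra with the intact region's under matched conditions. Then mix primers for lopsided fragments, going below any lengths that fail. Leftover strands can mispair, so smaller pieces may recover. Between neighbours whose spectra change, including two bad ones, test every endpoint. Your RNA may prove more tolerant, which this will reveal. Screen the shortest construct retaining all core signals without extras.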